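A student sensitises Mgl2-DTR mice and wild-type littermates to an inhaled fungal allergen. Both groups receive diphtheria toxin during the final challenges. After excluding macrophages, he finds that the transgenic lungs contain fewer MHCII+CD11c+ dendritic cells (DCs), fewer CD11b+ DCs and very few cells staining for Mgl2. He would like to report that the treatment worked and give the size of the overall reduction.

**1. When can total DC counts give the wrong verdict on a depletion?**

They can mislead when CD11c-directed depletion continues for several days in inflamed lung. CD64+ inflammatory DCs may then exceed control numbers by enough to cancel the loss of conventional DCs. Neither broad gate falls, so success has to be judged from subsets such as XCR1+ cDC1s and Mgl2+ cDC2s.

**2. Does that concern change the reading of this experiment?**

It does not, because the receptor here is driven by Mgl2. This targets a narrower population, whose removal can lower total lung DC numbers even during fungal allergy. His target cells and both parent gates have fallen together, so he can take the decline at face value.

**3. What should he calculate and report?**

He should use the standard formula, 1 − (mean transgenic count / mean wild-type count), with absolute numbers per lung. Applied to total DCs, it gives the overall reduction, and applied to Mgl2+ DCs, it gives the depletion of his target. He can report both and proceed with his allergy readouts.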